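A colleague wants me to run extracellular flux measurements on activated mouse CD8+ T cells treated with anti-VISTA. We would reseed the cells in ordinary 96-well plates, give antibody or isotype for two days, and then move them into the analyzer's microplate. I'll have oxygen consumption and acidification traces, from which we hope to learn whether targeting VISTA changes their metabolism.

Flux traces come from cells that have been cultured, treated, washed and attached in assay medium, so they reflect all that handling. Two overlapping traces could simply mean that my reseeding removed the target. In 96-well culture, dilution below about 3 × 10⁶/mL costs these cells their surface VISTA within 24 hours, while dense wells preserve it for at least 72.

So both arms will spend the treatment period at 3 × 10⁶ live cells/mL. I'll verify VISTA by flow before dosing, with dead cells excluded and an isotype for background. Used medium may help maintain it, so I'll leave some behind at each feed and restain next day.

The analyzer plate is less certain. The effect isn't established in that vessel, and I have no guaranteed grace period after washing. I'll transfer last and run promptly. Beforehand, I'll divide a positive batch between analyzer conditions and dense wells in their own medium, comparing staining at the run's end and at 24 hours. I'll report an absence of metabolic effect only when untreated companion cells still match a clearly positive dense reference at the endpoint.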